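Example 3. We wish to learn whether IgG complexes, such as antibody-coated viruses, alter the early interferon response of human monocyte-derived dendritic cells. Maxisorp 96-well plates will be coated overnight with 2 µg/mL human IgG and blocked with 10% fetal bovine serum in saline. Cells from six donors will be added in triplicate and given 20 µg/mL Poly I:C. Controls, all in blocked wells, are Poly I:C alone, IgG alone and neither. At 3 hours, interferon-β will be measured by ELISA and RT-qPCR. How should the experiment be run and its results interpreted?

The main thing to weigh is whether IgG on plastic fairly represents an immune complex. Adsorbed IgG presents clustered Fc regions and cross-links Fcγ receptors, which is the same initiating event as with an antibody-coated particle. The cells cannot internalise the surface, so signalling may last longer and differ in strength. To mislead you about whether Fc receptor engagement alters interferon, though, the plastic would have to create an effect unrelated to that engagement. That is unlikely when every well has the same plastic and serum block. The format also avoids neutralisation and antibody-driven delivery of the stimulus, both of which complicate experiments with coated virus.

Timing is a smaller concern. Three hours suits interferon-β transcripts, but secreted protein lags and may be near the detection limit in some donors. That would limit the ELISA without compromising the RNA comparison, and a parallel 6-hour supernatant would cover it.

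I would run it as planned. Coat with low-endotoxin IgG, block and wash all wells alike, and add equal cell numbers together with the Poly I:C. At 3 hours, collect the supernatant and lyse the cells in the well, including any pelleted from the supernatant, since IgG changes adhesion. Normalise transcripts to stable reference genes and compare Poly I:C plus IgG with Poly I:C alone within each donor. IgG alone and untreated wells should stay near baseline.

A consistent decrease means that clustered IgG suppresses the early response, and an increase means that it enhances it. Matching RNA and protein changes point to regulation at the transcript level, while no change despite good induction means no detectable effect at this dose and time. Describe the result as an effect of immobilised IgG modelling immune complexes. Receptor blockade and suspended complexes are sensible follow-ups for naming the receptor and extending the finding to particles.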